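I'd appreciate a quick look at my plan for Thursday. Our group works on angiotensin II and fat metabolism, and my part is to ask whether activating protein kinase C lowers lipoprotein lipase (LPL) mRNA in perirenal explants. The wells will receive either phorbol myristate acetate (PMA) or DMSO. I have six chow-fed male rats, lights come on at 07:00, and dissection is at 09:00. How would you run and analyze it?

You can keep Thursday's booking and use an ordinary paired design. Collection hour becomes a concern when angiotensin II is the stimulus, because its inhibitory signal passes through phospholipase C β4, which is low around lights-on and after fasting. For that experiment, you would take fat from fed rats about six hours into the light phase. Your wells get PMA, which activates protein kinase C directly, downstream of that enzyme, so this reason for rescheduling does not apply.

Dissect promptly and share each rat's perirenal fragments among vehicle, 10 nM PMA and 100 nM PMA. Match the DMSO concentration in every well, use the same preincubation throughout, and harvest after a fixed interval, such as 16 hours. Check that the tissue stays viable and your reference gene stays steady.

Normalize each LPL Ct by subtracting the reference Ct, then subtract the same animal's normalized vehicle value to obtain ΔΔCt. Test those values against zero, allowing for the two doses, and present 2^(−ΔΔCt) with confidence intervals.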